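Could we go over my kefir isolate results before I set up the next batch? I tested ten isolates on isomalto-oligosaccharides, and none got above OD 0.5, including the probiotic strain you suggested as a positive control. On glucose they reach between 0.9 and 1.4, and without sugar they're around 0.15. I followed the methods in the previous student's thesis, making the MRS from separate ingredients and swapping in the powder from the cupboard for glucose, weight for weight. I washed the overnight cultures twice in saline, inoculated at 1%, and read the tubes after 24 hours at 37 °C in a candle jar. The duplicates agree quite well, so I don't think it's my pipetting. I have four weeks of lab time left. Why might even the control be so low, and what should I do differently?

Most likely your strains can ferment only part of that powder. Isomalto-oligosaccharide products vary widely, and your modest growth could come from their glucose and maltose alone. The control I suggested may not use the longer chains either.

1. Check the powder's label and specification for composition and fillers, and order a fresh, characterised batch now.
2. This week, test the control and two isolates on 2% powder, 2% glucose, both together and no sugar. Poor growth on the mixture suggests inhibition.
3. Read OD and pH at 24, 48 and 72 hours to catch slow use. Add 0.05% cysteine and use an anaerobic sachet, since candle jars leave plenty of oxygen.

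Then retest all ten on the new powder. If growth stays low, run TLC on spent medium to see what was consumed, and report limited utilisation.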